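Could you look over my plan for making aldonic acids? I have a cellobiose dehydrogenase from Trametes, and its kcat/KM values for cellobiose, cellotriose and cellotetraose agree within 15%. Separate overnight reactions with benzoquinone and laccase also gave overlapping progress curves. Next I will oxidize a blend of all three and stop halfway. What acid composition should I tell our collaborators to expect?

Measure the blend before promising a composition. Sugars that behave alike separately can be consumed unequally together, and cellotetraose may go first, although the evidence comes from one enzyme. Run an equimolar mixture in triplicate with your benzoquinone and laccase, keeping both enzymes per reducing end the same as in your separate reactions. Quantify all three sugars and their acids chromatographically at several times during partial conversion. From the converted fractions f, calculate ln(1 − fA)/ln(1 − fB) for each pair, where one means no preference. Quote the composition measured at your stopping point.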